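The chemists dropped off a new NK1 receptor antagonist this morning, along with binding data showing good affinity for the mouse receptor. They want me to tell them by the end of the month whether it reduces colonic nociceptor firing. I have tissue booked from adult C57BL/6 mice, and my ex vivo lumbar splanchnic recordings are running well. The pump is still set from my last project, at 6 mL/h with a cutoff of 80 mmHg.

I should reset the pump to 1 mL/h and test with one ramp to 120 mmHg lasting about 10 minutes. My old settings finish in roughly 100 seconds and produce no detectable NK1-dependent firing, so the antagonist would have nothing visible to block. With the longer, stronger stimulus, I can expect a good blocker to remove about a third of the response.

Once pilots have fixed the timing, I will add atropine and nifedipine (10 µM each) and check that two slow 40 mmHg ramps agree. Each colon then gets the new antagonist, vehicle or 10 µM aprepitant, before and throughout the test. My readout is 100 × (firing − resting firing) / (peak rise in the second 40 mmHg ramp), compared as pressure-response curves and areas. I will check compliance too, and run fast ramps separately to look for effects on excitability or transduction.

Support for this supraphysiological stimulus is still sparse. I will only report the compound as inactive if aprepitant works alongside it.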